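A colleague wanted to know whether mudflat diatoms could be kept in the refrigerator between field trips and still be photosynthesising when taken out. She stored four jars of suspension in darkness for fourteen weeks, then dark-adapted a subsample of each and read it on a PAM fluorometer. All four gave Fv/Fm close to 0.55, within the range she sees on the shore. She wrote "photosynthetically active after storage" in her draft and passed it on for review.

The claim needs a measurement of electron transport. Fv/Fm is a ratio, and it reports only how efficient the remaining fluorescent photosystem II could be. After long storage it can match shore values even when cells sustain no detectable electron flow in the light. Agreement among jars does not help, since all four could be in that state.

She should test these jars now. With the next collection, she should measure on day zero and at every sampling, initially each week.

1. Keep each subsample dark for a fixed time, five minutes or longer, and record Fv/Fm = (Fm − Fo)/Fm.
2. Follow immediately with a rapid light curve, which is the decisive addition. Nine rising steps of 20 seconds are a reasonable start, with the highest chosen to saturate freshly collected diatoms.
3. For each irradiance E, find the yield Y = (Fm′ − F)/Fm′ and relative transport rETR = 0.5 × Y × E. The 0.5 assumes that light is split evenly between the photosystems.
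4. Where cells respond, fit rETR = E/(aE² + bE + c) and compare rETRmax = 1/(b + 2√(ac)) with day zero. Where they do not, verify the fluorometer on filtered water and active algae before recording transport as undetectable.
5. Count cells with and without pigment, and look for collapse and chytrid fungi. This is only supporting evidence, because brown cells can lack transport too.

The word "active", and any comparison of photophysiology between storage treatments, belongs only to dates with measurable transport. For now, her draft should say that variable fluorescence was still detected and activity was not established.

A flat curve would not show that the diatoms had died. To test for dormancy, she would need to restore good growing conditions and repeat the curves for at least a week. How readily the two measures separate in these diatoms is uncertain, and her time series will tell her.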